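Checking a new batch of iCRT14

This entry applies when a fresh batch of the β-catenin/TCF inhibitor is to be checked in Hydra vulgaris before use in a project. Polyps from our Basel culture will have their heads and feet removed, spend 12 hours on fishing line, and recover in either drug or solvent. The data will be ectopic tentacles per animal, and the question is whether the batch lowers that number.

1. Take both groups from our usual culture. Strain becomes an obstacle when this assay is attempted in AEP, which induces Wnt genes but forms no ectopic oral structures. Basel and 105 form them, and only untested stocks need a pilot against Basel. Ours is Basel, so proceed directly.
2. Remove each head and foot, because intact polyps will not grow structures at the wound.
3. Immediately place 0.3 mm line transversely through the center of the column and leave it for 12 hours. This gives more tentacles than a quick puncture, leaving more room to see a reduction.
4. Discard animals that heal around the line, since their wounds have not stayed open.
5. Assign the rest at random to recover in 5 µM iCRT14 or 0.05% DMSO. The control accounts for the solvent.
6. Score ectopic tentacles on day four. The response depends at least partly on β-catenin/TCF, so active drug should reduce it. Accept the batch if counts are clearly below those in DMSO.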